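Only about 5 kDa separates a 55 kDa antibody fragment from the paired light chains that accompany it out of cow plasma. A sizing column delivers both in one smooth peak, overstating purity. Whenever a difference is finer than a method can resolve, the expected component inherits its neighbour's signal.

**Exercise**

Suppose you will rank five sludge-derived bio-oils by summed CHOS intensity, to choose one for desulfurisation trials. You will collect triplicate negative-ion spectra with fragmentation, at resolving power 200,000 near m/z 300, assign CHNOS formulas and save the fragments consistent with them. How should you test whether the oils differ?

**Solution**

These totals depend on mass alone, so compositions within the peak width, 300/200,000 or 1.5 mDa, are pooled. The sulfur compound stands where the antibody fragment did, and any unresolved ion would swell its total, perhaps changing the ranking. Symmetrical CHOS peaks in terrestrial organic matter show signs of hidden P, Cl and F compositions. Whether bio-oils do needs checking.

Save every fragment. After recalibration, look up measured precursor-minus-product differences, within ±0.2 mDa, in a loss list containing those elements. Where formula-breaking losses repeatedly outnumber decoy matches, flag the peak and widen its assignment. Only then run an analysis of variance, both including and excluding flagged peaks, and trust the ranking if it survives both.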